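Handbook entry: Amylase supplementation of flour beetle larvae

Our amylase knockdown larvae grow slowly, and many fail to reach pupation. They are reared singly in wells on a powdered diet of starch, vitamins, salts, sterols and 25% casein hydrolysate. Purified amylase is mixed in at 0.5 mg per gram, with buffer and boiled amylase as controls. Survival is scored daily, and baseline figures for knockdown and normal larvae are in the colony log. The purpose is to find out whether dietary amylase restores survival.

1. Read the diet recipe before choosing controls. Boiled enzyme can act as food when animals cannot extract protein from their meals, as with larvae unable to open leaf cells. Here a quarter of the diet is predigested protein, so the supplement adds nothing scarce.

2. Keep the usual three groups, and expect boiled amylase to resemble buffer. There is no nutritional reason to add an unrelated protein group or to budget for partial rescue.

3. Assay both enzyme preparations on starch, because some amylases tolerate heat and leftover activity would spoil the control.

4. Size the groups for the smallest worthwhile difference between active enzyme and control. For survival proportions p₁ and p₂, use n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² per group, which gives 80% power at two-sided α = 0.05.

5. Randomize treatments across wells so that plate position cannot mimic rescue.

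6. Compare survival with a Cox model, which uses the timing of deaths. Read an advantage of active amylase over both controls as a benefit of starch digestion.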